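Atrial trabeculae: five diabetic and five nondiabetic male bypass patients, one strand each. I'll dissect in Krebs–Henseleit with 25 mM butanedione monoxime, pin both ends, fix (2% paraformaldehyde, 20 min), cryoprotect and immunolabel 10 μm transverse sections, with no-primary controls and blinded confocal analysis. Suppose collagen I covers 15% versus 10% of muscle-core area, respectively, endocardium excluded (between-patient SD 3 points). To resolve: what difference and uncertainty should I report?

I should report collagen I area as 5 percentage points higher in the diabetic patients (15% versus 10%), with a 95% confidence interval of about 0.6 to 9.4 points and a two-sided p of about 0.03.

The patient is the unit of analysis, so sections are averaged to one value each, giving five per group. With an SD of 3 in both groups, the standard error of the difference is 3 × √(2/5), or 1.9 points. Multiplying by the critical t of 2.31 for eight degrees of freedom gives a margin of 4.4 points.

One strand may not represent a whole atrium, but that sampling scatter is already contained in the between-patient SD, so the interval needs no further widening. Both groups share the same dissection, fixation and blinded analysis, and excluding the endocardium stops its collagen-rich rim from inflating values in thinner strands.

The estimate is a 1.5-fold higher collagen I area fraction associated with diabetes in male bypass patients, with the true difference plausibly anywhere from slight to large.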